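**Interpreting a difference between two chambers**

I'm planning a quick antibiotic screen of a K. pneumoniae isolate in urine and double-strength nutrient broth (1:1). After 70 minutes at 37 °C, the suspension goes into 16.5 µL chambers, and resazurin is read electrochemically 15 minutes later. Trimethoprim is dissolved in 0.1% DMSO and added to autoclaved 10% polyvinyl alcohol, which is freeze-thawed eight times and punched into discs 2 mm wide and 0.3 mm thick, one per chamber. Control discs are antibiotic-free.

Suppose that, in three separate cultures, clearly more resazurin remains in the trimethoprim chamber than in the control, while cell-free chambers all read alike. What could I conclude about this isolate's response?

More remaining resazurin means less reduction by the bacteria, and your matching cell-free chambers argue against the drug or disc altering the electrode signal directly. The first alternative I would consider is inhibition by the gel or solvent. Polyvinyl alcohol is in both chambers, and freeze-thawing leaves no chemical crosslinker to leach out. Each disc holds about 0.94 µL, so even if the controls lack DMSO, complete release gives under 0.006% in the chamber. Inhibition generally takes percent levels, which are over a hundred times higher.

The medium also deserves thought. Standard trimethoprim testing uses Mueller-Hinton medium and relies on its low thymidine content, because bacteria can salvage thymidine and partly bypass the folate block. Urine with nutrient broth offers no such guarantee, and acidic urine also weakens the drug. Both effects would shrink your difference, however. They could make a negative result misleading, but would not create the positive one you describe.

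Standard testing also relies on overnight growth at a defined concentration, whereas your cells get 15 minutes with drug diffusing from a disc. A small molecule should leave a gel this thin within minutes, and cells warmed in broth for 70 minutes should be metabolically active. Trimethoprim's downstream effects take time to build, so a weak response could be missed, but yours is clear in three cultures. The remaining limit is that early metabolic slowing does not tell you where the MIC lies relative to a breakpoint.

You could conclude that trimethoprim inhibits this isolate's resazurin-reducing metabolism at the delivered dose, which is a real drug response and is consistent with susceptibility. I would report it as a positive rapid screen under these conditions. A formal clinical susceptibility category would need a reference MIC or calibration against known susceptible and resistant isolates.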